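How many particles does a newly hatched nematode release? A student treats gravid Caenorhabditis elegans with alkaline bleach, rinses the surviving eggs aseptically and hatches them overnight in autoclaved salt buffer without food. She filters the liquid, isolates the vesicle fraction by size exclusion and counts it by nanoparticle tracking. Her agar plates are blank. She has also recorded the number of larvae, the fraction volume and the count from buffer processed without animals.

The instrument registers objects that scatter light, whatever their origin. The measured concentration is therefore a sum, C = W + B + M, where W comes from worms, B from buffer and processing, and M from microbes.

A processed blank estimates B, but it cannot reveal microbes that arrive with the animals. For adults taken from a host's intestine, M may include mycoplasma, which can pass 0.22 µm filters and generally fails to grow on routine agar. Neglecting M then requires ciprofloxacin in the washes and medium, supported by a specific test of each day's harvest.

Here the larvae hatched from bleached eggs. Bleach destroys mycoplasma on the eggs, and sterile salts supply neither a new source nor the nutrients these bacteria need. The student can take M as zero and use the usual subtraction, W = C − B, without adding drugs.

For a fraction volume V and N larvae, the yield is (C − B) × V / N. She should report this as particles recovered per larva, since worms also shed material other than vesicles.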